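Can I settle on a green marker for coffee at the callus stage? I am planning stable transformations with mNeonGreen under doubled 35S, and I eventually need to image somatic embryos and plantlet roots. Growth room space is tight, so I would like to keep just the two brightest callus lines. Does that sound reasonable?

Wait until you have embryos before narrowing down. In YZ1 cotton, using pK7WG2.0 and your promoter, G3GFP, sfGFP and Clover all give strong callus, but only the latter two are still bright in four-month embryos. That ranking belongs to cotton and does not tell you how mNeonGreen will do in coffee, so follow your own material through differentiation.

Raise roughly ten independent fluorescent mNeonGreen lines and ten sfGFP lines with an identical backbone and promoter. Photograph each as callus and again as embryos of equal developmental stage, on coffee's own timetable. Lock the settings, avoid saturation, and subtract the signal of equivalent empty-vector tissue. At each stage, divide each mNeonGreen line's brightness by the sfGFP average.

A ratio that drops in almost every line means you should change markers, although it won't identify the mechanism. If just a few lines dim, discard those. If both sets dim throughout, look into expression and imaging first. If your mNeonGreen embryos stay bright, keep several lines and confirm the signal in their roots.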